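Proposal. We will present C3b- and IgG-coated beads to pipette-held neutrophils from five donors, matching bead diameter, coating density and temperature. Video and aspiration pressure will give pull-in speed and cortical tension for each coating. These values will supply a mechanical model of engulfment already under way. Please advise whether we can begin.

Review. Comparing two stimuli under imposed contact made me pause, because a helpful setup can carry a weak trigger over the threshold as surely as a strong one. Pipettes can hide the poorer internalization of C3b beads seen in suspension, perhaps by pressing hesitant cells into starting. An efficiency ranking would therefore need freely mixed samples and quenching of external bead fluorescence.

That error concerns how often engulfment starts, however, and your model begins after it has started. Speed and tension during engulfment are what micropipettes measure well. Similar values for the two coatings would be a valid mechanical finding.

The plan is ready. Calibrate pressure and image scale as usual, track each bead through its inward movement, and report speed and tension by coating and donor.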